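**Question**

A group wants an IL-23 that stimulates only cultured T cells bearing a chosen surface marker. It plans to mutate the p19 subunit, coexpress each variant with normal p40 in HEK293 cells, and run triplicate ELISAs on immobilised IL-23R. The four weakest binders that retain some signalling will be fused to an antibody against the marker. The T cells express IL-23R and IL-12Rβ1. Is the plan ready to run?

**Model answer**

Selection rests on a fragment of the natural binding assembly. Removing neighbouring parts can remove contacts or alter positioning, making an interaction seem weaker than it is. Likewise, a fucose sugar helps one antitrypsin variant bind elastase, but the benefit vanishes when the sugar chain's ends are pruned to simplify mass spectra.

Here the ELISA omits IL-12Rβ1, which p40 can still engage, so the chosen variants may remain cell binders. In the related IL-12, such a mutant gains almost nothing from targeting, probably because it already has an anchor. IL-23 may divide the work between its chains differently, so this is a suspicion to test.

The plan first needs a screen for lost binding to intact cells. Titrate tagged, unfused variants on cells with both chains, starting at 10 pM to 1 µM and adjusting until wild type saturates. Subtract receptor-negative background, and prioritise poor binders that still signal. Then compare targeted and irrelevant-antibody fusions. Real rescue should lower the EC50 only on marker-positive cells.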